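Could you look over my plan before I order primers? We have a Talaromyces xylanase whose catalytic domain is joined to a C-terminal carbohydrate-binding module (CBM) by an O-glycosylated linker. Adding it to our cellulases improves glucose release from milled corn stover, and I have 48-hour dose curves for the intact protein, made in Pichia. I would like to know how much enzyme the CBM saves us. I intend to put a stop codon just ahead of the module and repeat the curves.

A deletion mutant's dose curve reflects what remains on the protein as well as what was removed. A leftover glycosylated linker can make an enzyme worse on biomass than its bare catalytic domain, inflating the apparent CBM benefit, possibly severalfold.

Keep your planned mutant, but also make the domain alone in Pichia. Locate its final helix in a structural model and stop a few residues later, before the Ser/Thr-rich stretch. Cutting tighter may destabilize it. Measure all three melting temperatures, work well below the lowest, and lengthen the short construct if it is unstable in the assay.

Check molar activities on xylan and stover, remembering that good xylan activity cannot exclude a linker penalty. With cellulases fixed, titrate each protein across at least a hundredfold molar range. Interpolate the dose D giving equal 48-hour glucose at several targets, with uncertainties.

Your net benefit for the CBM with its linker is D(domain)/D(intact). Also report D(domain plus linker)/D(domain), and lead with the net benefit if this clearly exceeds one. Findings differ between laboratories, so that second ratio is your check on whether this linker matters.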